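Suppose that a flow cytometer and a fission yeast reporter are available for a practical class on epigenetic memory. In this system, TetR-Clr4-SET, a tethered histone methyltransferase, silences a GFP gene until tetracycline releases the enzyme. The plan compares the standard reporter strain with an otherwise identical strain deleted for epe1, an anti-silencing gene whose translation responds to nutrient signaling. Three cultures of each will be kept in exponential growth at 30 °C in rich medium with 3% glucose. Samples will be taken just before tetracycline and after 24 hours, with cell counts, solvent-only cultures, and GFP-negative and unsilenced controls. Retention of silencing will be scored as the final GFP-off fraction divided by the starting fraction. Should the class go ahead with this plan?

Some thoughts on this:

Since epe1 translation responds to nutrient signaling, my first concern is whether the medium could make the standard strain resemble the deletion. I can't assume that a nutrient shift would act like removing one gene, since it would also alter division and much else in the cell. Fortunately, this plan involves no such shift. The medium is rich, glucose is ample at 3%, and the cultures are kept exponential, so the standard strain should make its usual amount of Epe1.

Next I ask whether the two strains begin from the same place. If one were poorly silenced already, later fluorescence would mix that defect with loss of memory, and dividing would not separate them. But both carry the same tethered enzyme, and the deletion takes away something that works against it. I expect both to start almost entirely dark, and the planned first reading will confirm that. The cell counts also let me check that apparent persistence is not simply slower division.

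I would run the practical unchanged. I am fairly confident that the standard strain will largely turn green within the day, while most deletion cells stay off, and that the ratio will capture this fairly.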